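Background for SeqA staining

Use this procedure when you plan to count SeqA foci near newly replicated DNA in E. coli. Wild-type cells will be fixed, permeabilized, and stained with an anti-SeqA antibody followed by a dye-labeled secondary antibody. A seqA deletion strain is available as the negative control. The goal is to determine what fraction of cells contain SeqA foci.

Live E. coli expressing free Venus can show fork-like spots, so fusion experiments need a Venus-only check, especially as results differ between labs. These cells express no fluorescent protein, which makes the deletion strain the correct background.

1. Stain both strains together, because the deletion reveals nonspecific antibody binding and autofluorescence.
2. Image them with matching settings, so that intensities are comparable.
3. Set the spot threshold from the deletion strain, since its signal cannot come from SeqA.
4. Apply that threshold to both strains blind, to avoid bias, and report the wild-type excess.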